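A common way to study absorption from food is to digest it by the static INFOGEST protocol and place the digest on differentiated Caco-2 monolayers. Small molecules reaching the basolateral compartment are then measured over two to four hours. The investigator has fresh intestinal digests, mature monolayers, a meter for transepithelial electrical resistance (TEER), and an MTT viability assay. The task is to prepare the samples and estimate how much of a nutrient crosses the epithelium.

Use a 3 kDa ultrafilter. A 10 kDa membrane seems adequate for enzymes of roughly 24–57 kDa, but its filtrate sharply lowers TEER at 1:10, usually with normal MTT viability. Leakage can then inflate apparent absorption. The tighter membrane generally preserves the barrier, perhaps by retaining bile micelles and active enzyme fragments, although that explanation is untested. Centrifugation, freezing, or acidification alone requires roughly two to four times more dilution.

1. Digest water alongside the food, treating both identically.
2. After the intestinal phase, centrifuge at 4,500 × g for 10 minutes at 4°C.
3. Spin the supernatant through a 3 kDa membrane at 4,000 × g for 60 minutes at 4°C.
4. Pass the filtrate through a 0.22 µm filter and store it at −80°C.
5. Dilute 1:10 in serum-free, phenol red-free DMEM and apply to washed monolayers. If DMEM masks your analyte, revalidate the barrier in a simpler buffer, especially one low in calcium.
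6. Pilot each food at every intended exposure time, since a later pass does not guarantee an earlier one. Read TEER immediately before and after, including medium-only controls, because washing alone disturbs resistance.

Normalized TEER (%) = 100 × (treated after / treated before) / (control after / control before).

Both normalized TEER and viability must reach 80% of control. A failing water digest implicates digestive fluids, whereas failure of the food alone implicates compounds it released. Dilute further in either case. Tolerance of 1:5 depends on the food and must be tested.

Assay your analyte before and after ultrafiltration. Losses may rule out this preparation for larger peptides, protein-bound minerals, and lipophilic compounds in micelles.

The evidence is narrow, does not include transport measurements, and is mixed across laboratories. Let your pilot decide, and validate very fatty or polyphenol-rich foods separately.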